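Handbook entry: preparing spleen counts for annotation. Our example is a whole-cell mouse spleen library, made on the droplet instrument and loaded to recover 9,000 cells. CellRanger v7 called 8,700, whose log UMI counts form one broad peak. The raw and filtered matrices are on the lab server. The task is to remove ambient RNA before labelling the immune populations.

Most people would give the default cell calls straight to SoupX, and here that is correct. Trouble arises when calls greatly exceed expected recovery and include a separate low-UMI peak. Those probable empty droplets can inflate estimated contamination severalfold, which is the reason for capping calls with `--force-cells` and trimming the peak. This library has 8,700 calls against 9,000 expected, all in one peak, so proceed normally.

1. Apply routine quality filters and cluster the called cells. Clusters let SoupX identify populations that should not express a given marker.
2. Supply the cell counts, cluster labels and entire raw matrix. The uncalled droplets reveal what the ambient RNA contains.
3. Run `autoEstCont` and read the estimate, because it determines how much will be subtracted. Whole cells commonly give 0–10%, and a much larger figure needs investigating.
4. If the estimate is reasonable, run `adjustCounts`. This reduces stray transcripts that could confuse the labels.
5. Normalise, recluster and annotate the corrected matrix, since the earlier clusters were built from uncorrected counts.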